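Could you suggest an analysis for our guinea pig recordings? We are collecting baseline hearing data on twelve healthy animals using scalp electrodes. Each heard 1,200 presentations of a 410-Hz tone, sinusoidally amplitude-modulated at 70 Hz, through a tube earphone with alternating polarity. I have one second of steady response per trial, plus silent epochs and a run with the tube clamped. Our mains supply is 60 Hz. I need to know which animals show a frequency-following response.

Count a response at either the carrier or a clean sideband. Your sound contains 340, 410 and 480 Hz, and phase locking to any of these qualifies. Healthy human listeners occasionally show only a sideband, so testing 410 Hz alone could miss responders. The human evidence is thin and may not transfer to guinea pigs, so record which frequencies pass in each animal.

Fix your targets now at 340 and 410 Hz, because 480 Hz is a mains harmonic. Treat the 70-Hz envelope response separately.

Average each polarity and subtract the averages, since adding cancels both targets. Fourier transform the full second without padding. Divide each target's power by the mean of 20 nearby bins, skipping mains harmonics and other response frequencies. With locally flat noise, compare this with F(2, 40) at 0.05/2. An animal responds if either ratio exceeds 4.05.

Run the same rule on equally many silent epochs to estimate false positives, and inspect the clamped run for leakage at both frequencies. If neither target passes, review noise and trial count, then write "not detected."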